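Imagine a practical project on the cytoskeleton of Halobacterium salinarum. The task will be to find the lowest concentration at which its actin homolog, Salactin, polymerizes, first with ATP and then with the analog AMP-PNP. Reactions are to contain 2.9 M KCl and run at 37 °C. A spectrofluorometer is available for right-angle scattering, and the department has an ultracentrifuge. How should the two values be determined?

Salactin scattering assays should contain 17.6% PEG 8000. For many actins, salt and nucleotide are enough to produce an optical signal, but this one can remain at baseline under conditions in which it pellets with ATP. Taken at face value, such a curve would suggest an inactive protein. In PEG, Salactin forms long bundles with ATP, though not with ADP, and scattering returns critical concentrations close to those from sedimentation without PEG. The additive probably acts through macromolecular crowding, although the mechanism remains open.

Begin by exchanging the protein into ATP-free buffer containing 2.9 M KCl. Because Salactin lacks tryptophan, determine its concentration with a BCA assay. Choose dilutions that bracket 1 µM for ATP, and extend them severalfold lower for AMP-PNP.

Next, establish the reference values. Incubate PEG-free dilutions with 2.5 mM MgATP or MgAMP-PNP for three hours at 37 °C, and centrifuge at 436,000 × g for 30 minutes without cooling below that temperature. Plot pelleted against total protein and extrapolate to zero pellet.

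For the optical measurement, assemble matching dilutions with 17.6% PEG 8000 and either 3 mM MgATP or 2 mM MgAMP-PNP. Alongside them, prepare ADP and protein-free controls with the same PEG and final KCl concentrations. An increase in these controls warns of aggregates or salt crystals. A three-hour endpoint at 37 °C works well. Measure at 90° with 315 nm light, subtract the blanks, and take the concentration at which each curve starts to climb.

The optical values should fall about a tenth of a micromolar below the references. That gap is minor with ATP but amounts to about a third of the critical concentration with AMP-PNP, and it does not signal a failed experiment. Present the scattering and pelleting results side by side for each nucleotide, as apparent critical concentrations in 2.9 M KCl at 37 °C.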